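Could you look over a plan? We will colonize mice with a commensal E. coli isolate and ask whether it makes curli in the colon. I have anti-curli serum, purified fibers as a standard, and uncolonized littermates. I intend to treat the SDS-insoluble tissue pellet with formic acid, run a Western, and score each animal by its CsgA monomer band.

Your standard is purified fiber, which cannot demonstrate recovery from tissue. In Salmonella Typhimurium-infected mouse colon, one acid treatment leaves anti-curli signal in the well while purified curli gives bands. Whether E. coli behaves similarly isn't established, so compare one round with three on equal aliquots of a likely positive powder, on one blot. Stronger bands after three mean one under-detects.

Meanwhile, default to three rounds of 90% formic acid (in a hood), freezing and lyophilization. Transfer the wells too, include your littermates, and record bandless animals as "CsgA not detected."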